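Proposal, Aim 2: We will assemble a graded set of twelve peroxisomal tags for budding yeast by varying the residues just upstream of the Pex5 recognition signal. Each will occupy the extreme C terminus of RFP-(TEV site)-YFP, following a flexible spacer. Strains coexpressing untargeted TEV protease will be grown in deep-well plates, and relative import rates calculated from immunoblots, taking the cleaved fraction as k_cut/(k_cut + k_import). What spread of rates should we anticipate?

Review: Masking of the signal by the fluorescent protein is the customary objection, and the spacer and free C terminus deal with it. My reservation is that the equation gives the reaction a rate of zero after transport, while the transporter can accept an enzyme and substrate bound together. Under those conditions some product may form inside, and a model with no term for it will attribute it all to time spent waiting outside.

For this aim, that means TEV probably being drawn into peroxisomes on the reporter and cleaving it there. Co-import remains an inference, but I would anticipate calculated rates that are too low and too closely bunched. Tags differing around tenfold in import before cleavage can be cut to the same extent, so a well-graded set could be written off as uniform.

The aim should drop the premise that imported reporter is protected, and measure the destination of the RFP fragment. It is left in the cytosol when the protease acts first and held in peroxisomes when import does. Specify confocal imaging at constant reporter expression, with protease absent and then varied about a hundredfold. Compare all tags at a common dose that keeps both RFP pools measurable. Within YFP-defined peroxisomes, take mean RFP brightness relative to cytosol, corrected for background, as B, and report f = Bv/(Bv + 1 − v). With peroxisomes occupying a fraction v of about 0.0085 of the cell, a ratio of 20 would mean roughly 15% imported before cleavage. Present these values as approximate, and order the twelve tags by f.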